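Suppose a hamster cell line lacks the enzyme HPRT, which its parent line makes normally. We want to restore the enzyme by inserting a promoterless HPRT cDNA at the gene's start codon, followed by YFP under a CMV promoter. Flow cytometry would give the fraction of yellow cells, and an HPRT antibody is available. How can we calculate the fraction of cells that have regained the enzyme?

A marker with its own promoter can be expressed whether or not the neighbouring cDNA is. Let Y be the yellow fraction and q the share of yellow cells with normal HPRT. The fraction both marked and restored is then

R = Y × q.

Reporting Y assumes that q equals one. At SH2D1A in patient T cells lacking the protein SAP, promoterless cDNA followed by EFS-driven GFP turns about half the cells green without restoring SAP, so q there is near zero. That value cannot be assumed for hamster HPRT, but anything similar would make Y a gross overestimate.

Fluorescence alone cannot supply q, so measure it. Give the deficient cells the donor with and without nuclease, and include unedited and parent cells. After about five days, stain for HPRT and find the share of yellow cells reaching the parent level. Starting with deficient cells ensures that existing enzyme cannot inflate q.

If q is near one and the yellow and HPRT-positive fractions match and require nuclease, use Y. Otherwise, report the fraction restored according to the stain.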